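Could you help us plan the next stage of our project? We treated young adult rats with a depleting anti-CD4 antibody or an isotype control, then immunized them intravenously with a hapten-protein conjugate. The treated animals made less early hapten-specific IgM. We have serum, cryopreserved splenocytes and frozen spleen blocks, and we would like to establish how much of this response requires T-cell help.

First find out whether your antibody also removed the responding B cells. Rats differ from mice in having CD4 on most marginal zone B cells, with nearly half at about T-cell levels. These cells supply rapid IgM against blood-borne antigen, so losing them could mimic a requirement for help.

Begin with the stored splenocytes. Count marginal zone B cells as CD45RA-positive and HIS57-bright, and confirm with an IgM-high, IgD-low gate. Avoid relying on CD1d, which is equally bright on macrophages and dendritic cells. Count follicular B cells and CD3-positive T cells too, using harvest totals to obtain numbers per spleen, because T-cell depletion distorts percentages.

Then stain the blocks for IgM or HIS57 and compare marginal zones between groups.

If marginal zone cells have fallen while follicular cells persist, you cannot assign the IgM effect to T cells alone. Follow up with an intervention directed at TCRαβ, again checking B-cell subsets. Depletion of these B cells is expected from their staining but has not been measured, and the function of their CD4 is unknown, so preserved numbers would not entirely exclude a direct effect.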